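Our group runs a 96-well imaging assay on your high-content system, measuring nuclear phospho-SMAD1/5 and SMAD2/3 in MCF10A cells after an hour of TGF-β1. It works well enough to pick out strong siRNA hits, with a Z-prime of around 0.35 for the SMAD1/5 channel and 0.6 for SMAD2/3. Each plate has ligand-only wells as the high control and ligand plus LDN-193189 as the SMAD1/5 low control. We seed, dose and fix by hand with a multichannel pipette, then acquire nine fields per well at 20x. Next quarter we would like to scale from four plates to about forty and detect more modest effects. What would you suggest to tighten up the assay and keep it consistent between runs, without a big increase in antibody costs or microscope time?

I'd tackle the low control, timing and liquid handling first. LDN-193189 alone only partly blocks TGF-β-induced phospho-SMAD1/5, which may be narrowing your window and lowering that Z-prime. Use ligand plus 10 µM SB-431542 as the low control for both channels, and add no-ligand wells to check that it reaches baseline. For a SMAD1/5-selective control, combine 1 µM LDN with 0.125 to 0.25 µM SB-431542, titrated to spare SMAD2/3. LDN also suppresses basal signal, so these wells may read below no-ligand.

TGF-β-induced phospho-SMAD1/5 is transient, so small delays can affect it more than SMAD2/3. Run a 30, 45, 60 and 90 minute time course, choose the flattest part of the peak, and stagger plates so dosing and fixation follow the same order and pace. Borrow a bulk dispenser if possible, or use an electronic multichannel.

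MCF10A responses depend on density, so keep cells evenly subconfluent and let plates settle for 20 to 30 minutes at room temperature after seeding. Try overnight low-serum medium to reduce basal BMP signaling. Reserve single lots of serum, ligand and antibodies, and thaw from one cell bank.

Spread non-targeting and TGFBR1 siRNA wells across every plate, and normalize to these.

Your existing images can show whether median nuclear intensity or nuclear-to-cytoplasmic ratio gives the better Z-prime, and whether four or five fields would do. Also try 10x, which covers four times the area per field. Titrating antibodies in 30 to 35 µL per well may save more.

Spend those savings on three independent replicates with different layouts, which will help most with modest effects. Before scaling, run three control plates on separate days, aiming for a Z-prime near 0.5, then work in batches of eight to ten.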